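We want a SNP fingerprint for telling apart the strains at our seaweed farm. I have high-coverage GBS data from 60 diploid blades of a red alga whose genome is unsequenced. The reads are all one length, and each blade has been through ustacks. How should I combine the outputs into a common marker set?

At high coverage, cstacks may quietly lose most of the tags your blades share. Instead, label each consensus uniquely by blade, pool them as FASTQ with constant high qualities, and rerun ustacks with `-m 1 -M 2 -N 4`, since one record now equals one locus. Keep tags found in 30 or more blades. Then use blastn to reduce groups that are at least 98% identical to one sequence, because separately listed alleles conceal SNPs. Only then align reads and call genotypes. The benefit is uncertain in algae, so compare the shared tags with those from cstacks.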